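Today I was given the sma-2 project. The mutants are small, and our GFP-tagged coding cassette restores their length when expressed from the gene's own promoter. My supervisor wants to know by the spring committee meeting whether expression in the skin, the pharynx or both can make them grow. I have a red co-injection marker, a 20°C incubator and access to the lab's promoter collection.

The usual first move would be to put the cassette behind dpy-7 or rol-6. However, either can leave a Smad mutant small despite working in hypodermis, and injecting more DNA may not help. I will start with elt-3, expecting perhaps less than half of native rescue. That preference is provisional, and dpy-7 has worked for some labs, so I will test it in parallel.

My injection mixes will contain each hypodermal construct alone, the myo-2 and marg-1 constructs together for the pharynx, and each hypodermal construct with that pair. The mixtures need no further cloning. If dpy-7 fails alone but improves on the pharyngeal pair, I have evidence for a skin contribution that I would otherwise have missed.

I will establish several lines per mix from red larvae, so that adult size cannot sway my picking. I will measure at 96 hours after egg laying and again near 120 hours, because earlier maturation exaggerates rescue. Each line's percentage gain over its nonfluorescent siblings then gets compared with the native-promoter gain.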